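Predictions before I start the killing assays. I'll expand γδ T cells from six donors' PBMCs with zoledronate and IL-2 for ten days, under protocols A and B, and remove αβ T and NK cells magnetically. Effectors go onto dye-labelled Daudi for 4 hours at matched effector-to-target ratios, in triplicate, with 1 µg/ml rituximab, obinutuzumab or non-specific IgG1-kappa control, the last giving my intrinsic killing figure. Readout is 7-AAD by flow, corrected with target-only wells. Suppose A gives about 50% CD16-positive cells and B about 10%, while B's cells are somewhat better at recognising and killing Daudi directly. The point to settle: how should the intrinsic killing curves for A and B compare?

The comparison depends on whether the IgG1 control wells measure direct killing alone. Human IgG1 can engage CD16, and A has five times the proportion of CD16-positive cells, so any antibody-dependent killing in these wells would favour A and could conceal B's modest advantage.

Triggering CD16, however, requires clustered Fc regions, normally on an antibody-coated target. A non-specific antibody should not coat Daudi, and 1 µg/ml is only about 7 nM, well below the concentration needed for substantial monomeric binding to this low-affinity receptor. Any IgG caught by Daudi's own Fc receptors would be sparse and held by the region that CD16 needs. Reversing the ranking would take substantial aggregation or unexpected target binding, and neither is likely with an ordinary isotype control.

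Residual NK cells could also contribute, because Daudi lacks surface HLA class I. After γδ expansion and magnetic depletion, though, they should be too few to outweigh effectors that themselves kill Daudi readily.

B's intrinsic killing curve should therefore lie somewhat above A's, reaching the same lysis at a lower effector-to-target ratio, with the curves converging near background and at any plateau. A's extra CD16 should appear as a larger gain over control with rituximab or obinutuzumab.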